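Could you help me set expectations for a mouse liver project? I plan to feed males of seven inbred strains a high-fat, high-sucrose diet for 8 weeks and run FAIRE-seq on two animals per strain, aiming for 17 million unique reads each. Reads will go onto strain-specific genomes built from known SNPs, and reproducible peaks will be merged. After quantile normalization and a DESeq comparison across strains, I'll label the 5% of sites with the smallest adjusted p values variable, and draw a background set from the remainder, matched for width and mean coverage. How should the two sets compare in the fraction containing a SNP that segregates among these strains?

Genetic differences in accessibility often act locally, through variants that alter transcription factor binding or mark a haplotype carrying another causal change. Your variable set should therefore favor sites where the strains differ in sequence. With only two animals each, the ranking will be noisy, but that mostly dilutes an enrichment.

One concern is that the smallest p values could be dominated by a single unusual strain. A SNP private to that strain still segregates in your panel, however, so genuine differences there would support the same relationship. To erase it, a nongenetic peculiarity, such as poor FAIRE enrichment in both animals, would have to supply most of your top sites. That is unlikely with comparable libraries and normalization. Tallying which strain drives each site will show how general the result is, particularly if you include a wild-derived strain.

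Mapping bias could also manufacture an association, because reads carrying nonreference alleles align less readily. Your strain-specific genomes remove most of that effect. Unmodeled indels and structural variants will affect some sites, but are unlikely to account for the overall difference.

I would expect the variable sites to contain a segregating SNP clearly more often than the matched background. The background fraction will itself be substantial, very roughly half for peaks several hundred bases wide in classical strains, so anticipate a moderate enrichment, perhaps 1.2- to 1.7-fold as a rough guess. Wider peaks or more divergent strains would raise both fractions and compress the ratio. Some variable sites will lack SNPs, reflecting distant regulation, other variant types or noise.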